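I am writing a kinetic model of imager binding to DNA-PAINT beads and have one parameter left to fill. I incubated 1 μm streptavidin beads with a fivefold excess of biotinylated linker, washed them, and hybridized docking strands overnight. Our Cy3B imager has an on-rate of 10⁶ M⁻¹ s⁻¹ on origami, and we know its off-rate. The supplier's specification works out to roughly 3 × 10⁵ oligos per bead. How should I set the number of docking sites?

Measure it from binding events. Your preparation may give only hundreds of accessible sites per bead, around a thousand times below specification. This is known for one product, the cause is untested, and extra linker is unlikely to help.

1. Use HILO and astigmatic detection, since TIRF sees only the underside. Record 100 ms frames for 30 minutes at 500 pM, giving 0.9 expected events per site. Dilute the imager if spots overlap.
2. Find beads by autofluorescence, separate their clouds with DBSCAN, and reject misshapen ones.
3. Join localizations in successive frames into events, splitting groups farther apart than the mean lateral uncertainty.
4. Simulate event totals over a range of site numbers with your concentration and rates. Read each bead's site number off that curve, which allows for sites visited repeatedly or never. Events divided by 0.9 provides a rough check at 500 pM.
5. Verify that half the movie and a second concentration give the same count, and that noncomplementary beads are much quieter.

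Report the distribution as origami-equivalent accessible sites, along with the fraction of beads at background. Keep that same on-rate in your model.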